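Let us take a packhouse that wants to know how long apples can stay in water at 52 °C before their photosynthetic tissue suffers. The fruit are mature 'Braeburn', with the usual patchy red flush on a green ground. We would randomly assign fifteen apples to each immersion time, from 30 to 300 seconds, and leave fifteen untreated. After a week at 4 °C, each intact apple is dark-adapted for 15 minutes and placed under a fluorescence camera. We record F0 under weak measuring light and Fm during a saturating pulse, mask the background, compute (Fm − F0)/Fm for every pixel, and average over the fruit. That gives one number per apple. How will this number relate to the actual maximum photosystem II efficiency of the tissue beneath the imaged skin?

I picture a chloroplast just under the skin. It is heated for between half a minute and five minutes, and with the longer dips some of its photosystem II centres are disabled. It then spends a week in the cold, where it may partly recover or decline further, before waiting fifteen minutes in darkness and meeting the camera.

If it lies beneath a red patch, anthocyanin intercepts some of the excitation light, particularly in the green, while absorbing little of the returning red and far-red fluorescence. But the pigment removes the same fraction during the F0 and Fm measurements, so that factor cancels in each pixel's ratio. Halving both signals changes nothing. Screening would matter only if the pulse no longer closed the reaction centres, or if F0 sank into the camera noise. Saturating pulses normally have headroom, and mature Braeburn peel retains ample chlorophyll beneath its flush, so I expect a small error at most. Because the ratios are calculated before averaging, bright green patches also get no extra weight.

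I also wonder whether the chloroplast is really at rest after fifteen minutes. Coming from a cold store, it has had no strong light to build up protective quenching, and that wait should let its electron acceptors reoxidise. Any depression remaining from the heat is part of the state I want to measure. I would simply keep fruit temperature consistent at imaging.

So I expect the number to track the actual maximum photosystem II efficiency closely, as an area average over the chlorophyll-containing tissue facing the camera, on red and green skin alike. Like any conventional Fv/Fm, it may read slightly low in absolute terms. Healthy fruit should give roughly 0.75–0.8, and lower values after longer dips will reflect real impairment still present after the week of storage.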